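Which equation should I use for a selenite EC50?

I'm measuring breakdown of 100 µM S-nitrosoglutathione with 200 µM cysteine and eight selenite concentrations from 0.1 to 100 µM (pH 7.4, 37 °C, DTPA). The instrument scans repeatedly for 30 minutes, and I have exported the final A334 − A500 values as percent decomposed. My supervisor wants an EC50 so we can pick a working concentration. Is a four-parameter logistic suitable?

Recalculate the responses before choosing a curve. From about 10 µM selenite upward, your final values probably reflect secondary products. GSNO is used up in five minutes or so, sooner at higher doses, and absorbance then rises and settles despite the 500 nm subtraction. Fully reacted samples can appear only half reacted, bending the top of your curve downward and distorting the EC50.

Export every scan and follow A334 − A500 over time. The response for each dose is (A_start − A_min)/A_start, using its own minimum and the GSNO-only starting value. Note when each minimum falls, and flag rebounding traces as lower bounds. A vanished 334 nm peak supports complete reaction, while increasing raw A480 points to the products.

Even corrected, extent will level off early, since 0.5–3 µM selenite can destroy most or all of this GSNO. Speed is more useful for choosing among the higher concentrations. Fit A(t) = c + a·exp(−bt) to the declining section only, then plot b or the half-time, ln(2)/b, against dose. Any EC50 based on extent should state the observation window.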